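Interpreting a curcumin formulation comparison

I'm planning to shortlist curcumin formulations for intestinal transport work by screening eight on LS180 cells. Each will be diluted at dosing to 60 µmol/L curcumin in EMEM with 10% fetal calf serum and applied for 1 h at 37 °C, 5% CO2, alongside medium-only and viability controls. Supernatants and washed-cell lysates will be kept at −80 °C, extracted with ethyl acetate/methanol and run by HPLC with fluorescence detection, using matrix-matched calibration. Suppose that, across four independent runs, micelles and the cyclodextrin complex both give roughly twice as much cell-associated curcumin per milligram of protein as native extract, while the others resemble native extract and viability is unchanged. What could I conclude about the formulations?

We are measuring the intact curcumin left with washed cells after an hour at equal nominal doses. Could the two leaders simply be protecting it from degradation? Curcumin disappears quickly in warm, protein-free buffer, but serum binding extends its lifetime to hours. For protection alone to double the signal, native curcumin's average concentration would need to be halved, which means losing about 80% by the end of the hour. With 10% serum we would expect roughly 10 to 20% loss, far too little, and our supernatants will show any large difference.

Could we be counting material stuck outside the cells? Some may survive washing, but settled crystals are likeliest with the poorly soluble native extract, so they would tend to shrink the advantage we see. Membrane-bound curcumin is properly included in the term cell-associated.

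We can therefore conclude that micelles and the cyclodextrin complex deliver about twice as much cell-associated curcumin as native extract under these conditions, without detectable toxicity, while the others show no evident advantage. Better solubilisation is a plausible explanation. We should shortlist those two, and let the transport work establish whether more curcumin also crosses the epithelium.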